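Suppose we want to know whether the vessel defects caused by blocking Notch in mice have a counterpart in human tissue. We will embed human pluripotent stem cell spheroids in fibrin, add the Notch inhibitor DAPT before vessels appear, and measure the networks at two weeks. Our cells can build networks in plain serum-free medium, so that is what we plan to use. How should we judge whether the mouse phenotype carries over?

Before you compare species, compare media. There is a human line whose spheroids build similar networks in fibrin with or without added VEGF and FGF2. Give it DAPT with those factors, and you get rounded endothelial cells and no evident vessels. Leave them out, and the vessels are merely thinner and shorter. You could blame the species for a difference your medium made. So we will check our cells both unsupplemented and with 50 ng/ml VEGF plus 20 ng/ml FGF2, each against its own vehicle control, and set both results beside the mouse phenotype.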